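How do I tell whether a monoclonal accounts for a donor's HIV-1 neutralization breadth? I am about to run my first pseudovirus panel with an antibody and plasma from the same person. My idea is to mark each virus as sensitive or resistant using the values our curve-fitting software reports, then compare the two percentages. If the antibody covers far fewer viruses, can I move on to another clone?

Not until you have plotted the "resistant" viruses that the plasma neutralizes. Standard scoring requires 50% inhibition, and some antibodies level off below that. One with under half the plasma's breadth by IC50 can almost equal it at a 20% cutoff.

Plot replicates beside an irrelevant antibody. If they coincide, resistance stands. If inhibition is still increasing, go higher, and if it is flat above the control, go lower. If it climbs to a clear plateau between 20% and 50%, switch the whole panel to IC20. Use an actual 20% inhibition, regardless of the curve's height, and also give the maximum, IC50 and IC80. Don't believe positives where the irrelevant antibody gets to 20%, and include weak neutralizers to check that they don't become broad.

Then compare virus by virus, taking plasma ID50 beyond 1:100 as positive. You want shared positives and a strongly negative Spearman correlation between IC20 and reciprocal ID50. CAP248-2B shows this agreement in TZM-bl assays, though yours may not. If it does, hold on to the clone while you look for additional specificities.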